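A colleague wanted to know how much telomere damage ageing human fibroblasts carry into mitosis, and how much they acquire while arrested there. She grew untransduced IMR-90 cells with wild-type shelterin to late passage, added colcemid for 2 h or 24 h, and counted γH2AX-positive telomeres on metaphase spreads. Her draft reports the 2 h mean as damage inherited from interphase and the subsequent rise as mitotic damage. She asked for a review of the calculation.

Subtract the 2 h mean from the 24 h mean within each replicate, just as she proposes. Mitotic deprotection normally needs about four hours of arrest, so the early spreads reflect what cells brought from interphase. That reading can fail when shelterin is mutated, because even one TRF2 substitution can apparently shorten the delay, and each allele then needs its own count in interphase nuclei. Her fibroblasts have unaltered shelterin, so that concern does not arise. She can keep both labels and report the difference as damage acquired during arrest.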